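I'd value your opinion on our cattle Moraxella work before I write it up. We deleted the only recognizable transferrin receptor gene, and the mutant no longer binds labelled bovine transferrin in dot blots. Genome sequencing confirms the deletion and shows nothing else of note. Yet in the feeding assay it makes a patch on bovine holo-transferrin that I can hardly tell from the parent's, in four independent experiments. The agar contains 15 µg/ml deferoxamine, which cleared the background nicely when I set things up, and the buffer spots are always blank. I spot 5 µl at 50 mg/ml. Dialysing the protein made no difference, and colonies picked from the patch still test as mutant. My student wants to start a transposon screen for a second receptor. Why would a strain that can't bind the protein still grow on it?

My best bet is that you have too little deferoxamine, so I'd hold off on the screen. A dose that clears the background can still allow full growth without a receptor, probably because transferrin releases some iron that other transporters capture. You are applying about 1.2 mM iron onto only 23 µM deferoxamine. Dialysis won't prevent that release, and blank buffer spots don't control for it.

Repeat with both strains at 15, 20, 30, 40 and 50 µg/ml deferoxamine. In M. catarrhalis on BHI, growth needs the receptor from roughly 30 µg/ml, but your species and medium may need more. If the mutant fails while the parent grows strongly, you have your assay. Work comfortably above that boundary, with the mutant in every run.

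If they don't separate, try twofold protein dilutions from 50 to about 1 mg/ml, and compare holo with roughly 30% saturated bovine transferrin, whose empty sites mop up stray iron. Include apo protein, an iron salt, and human holo-transferrin, which a bovine-specific receptor shouldn't use.

Next, check what you deleted. If it resembles the lipoprotein TbpB, an overlooked TbpA could still support growth while giving little dot blot signal. Recheck the TonB-dependent transporters, especially neighbouring genes and anything annotated as a lactoferrin receptor.

If growth persists, a siderophore or secreted protease could be releasing the iron. Separate cells from protein with a 10 kDa dialysis membrane. Continued growth implicates diffusible iron, and a CAS assay will test for a siderophore.

I'd start the screen only if growth is contact dependent, bovine specific and persists at high deferoxamine and low saturation, with no candidate left to knock out.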